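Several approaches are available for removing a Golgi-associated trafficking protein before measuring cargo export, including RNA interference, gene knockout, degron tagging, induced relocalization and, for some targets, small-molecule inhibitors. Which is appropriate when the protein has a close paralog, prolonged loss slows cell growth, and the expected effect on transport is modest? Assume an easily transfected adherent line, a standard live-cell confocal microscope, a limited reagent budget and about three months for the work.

I would use induced relocalization (knocksideways) with the paralog removed, provided the target is a peripheral protein that exchanges with the cytosol. It acts within minutes, avoiding growth defects and adaptation, and matched vehicle controls help resolve a modest effect.

Spend the first month testing single and double siRNA knockdowns (10 to 20 nM, 48 to 72 hours) while building an siRNA-resistant, FKBP-tagged target. Confirm that it rescues, then coexpress a mitochondrial FRB anchor, deplete both endogenous proteins and add 200 nM rapamycin about 10 minutes before cargo release. Include rapamycin-treated cells without the anchor, and check that Golgi membranes aren't dragged to mitochondria. Aim for 20 to 30 cells per condition in each of four independent experiments, analysing experiment means.

The alternatives suit different circumstances:

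- A degron such as dTAG is better for an integral membrane protein with a cytosolic tag, but endogenous tagging could consume your three months. Use a tagged rescue construct instead.
- An inhibitor is the first choice if a selective one covers both paralogs, ideally confirmed with an unrelated compound.
- Double siRNA alone is the cheap fallback, with two sequences per gene and rescue, although residual protein may hide the effect.
- Knockout suits the paralog, if its loss is harmless. Double knockouts invite adaptation.

If relocalization isn't working by week six, switch to the fallback. If the target acts in trans-Golgi sorting, like AP-1 or BIG1/2, and removal barely slows exit, repeat the comparison in nocodazole (10 µM, from four hours before release), since microtubule-dependent tubules may be draining unsorted cargo.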